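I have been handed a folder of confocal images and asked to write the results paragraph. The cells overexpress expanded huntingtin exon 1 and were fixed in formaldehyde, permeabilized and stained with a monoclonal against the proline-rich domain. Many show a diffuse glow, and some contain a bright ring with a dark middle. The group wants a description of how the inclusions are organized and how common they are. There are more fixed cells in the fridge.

Writing "dense cores that exclude antibody" would turn one clone's behavior into a property of the inclusion, and my count could be low too. Another antibody against that same domain might fill these very rings.

I need the exact epitope first. Clones binding the mixed segment between the proline repeats tend to show rims and diffuse protein, which fits these images. Those binding the pure repeats can show interiors, though they miss some inclusions.

So I will put one of each kind, from different host species, on the remaining cells and on untransfected controls. I will leave out retrieval because it might alter the difference. If the first repeat clone fails, I will try others. Then I will compare central line profiles and classify everything either antibody detects as ringed, filled or unlabeled per channel. That combined set gives my count.

A filled ring would argue against general exclusion and let me write that rim and core differ in epitope availability. Rings throughout would leave the cause open. For now, I can only say that this epitope was detected at the rim, a pattern known to vary by clone.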